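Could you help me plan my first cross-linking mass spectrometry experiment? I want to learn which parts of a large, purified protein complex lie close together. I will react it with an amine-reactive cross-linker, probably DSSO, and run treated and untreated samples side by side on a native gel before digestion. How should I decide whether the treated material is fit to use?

A cross-linked complex can come apart on a native gel while remaining mostly whole in solution. DSSO-treated native human alpha-2-macroglobulin does this on pore-limited gels, for reasons still unsettled. Whether your complex will is something to check.

If smaller bands appear, keep the sample. Run it and a solvent-only control at equal concentrations through a size-exclusion column that resolves the complex from species of half and twice its mass. Provided both elute at the expected position and you recover enough, digest the treated peak without its shoulders.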